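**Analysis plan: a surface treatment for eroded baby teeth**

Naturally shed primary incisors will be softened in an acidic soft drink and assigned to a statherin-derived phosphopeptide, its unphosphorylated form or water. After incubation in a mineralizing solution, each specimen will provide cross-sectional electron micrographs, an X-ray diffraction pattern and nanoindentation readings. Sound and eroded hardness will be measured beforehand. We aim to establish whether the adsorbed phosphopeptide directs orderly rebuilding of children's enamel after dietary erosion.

The usual first choice would be a brief soak in calcium-rich, phosphate-rich buffer. We will treat that condition as secondary, because strong supersaturation can yield disordered deposits in every arm despite trace fluoride. Unguided precipitation is the likely cause, and the consequence is a false negative.

The primary comparison will therefore use day six in artificial saliva of documented composition, replenished daily, with an interim look on day three. The saliva must first stand for a day at 37 °C without enamel and show neither sediment nor increasing extinction at 405 nm. Otherwise, we will reduce its calcium, phosphate or pH and reassess it. Both control arms should gain little mineral in a pilot.

A positive finding requires aligned crystals continuous with the enamel, plus greater hardness recovery than controls, defined as (treated − eroded)/(sound − eroded). Diffraction will only identify the phase. Disorder in all arms will be classed as inconclusive and prompt a review of the medium.

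Because prior support is limited to one peptide family, we will report both media separately.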